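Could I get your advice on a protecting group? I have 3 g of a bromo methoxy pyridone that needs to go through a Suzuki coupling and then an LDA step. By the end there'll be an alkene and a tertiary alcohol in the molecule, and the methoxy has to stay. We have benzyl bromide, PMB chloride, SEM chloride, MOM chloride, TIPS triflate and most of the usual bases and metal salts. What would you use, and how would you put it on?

I'd use SEM on oxygen. It generally survives Suzuki coupling and cold LDA, and comes off with TBAF in warm THF, sparing your alkene, tertiary alcohol and methoxy. Benzyl and PMB risk benzylic lithiation, MOM needs acid, and TIPS is too labile here.

Stir the pyridone with DIPEA (2 equivalents) in dry DMF at about 0.3 M, add SEM chloride (1.2 equivalents) at 0 °C, and stir at room temperature, adding more after three hours if needed. Dilute with ethyl acetate, wash with water and bicarbonate and purify on silica with 1% triethylamine. Skip the usual silver carbonate in toluene, since silver and non-polar solvents can send chloromethyl ethers onto nitrogen in methoxy 2-pyridones.

O-selectivity isn't assured with SEM, so check that the acetal carbon is near 90 ppm, against about 75 for the more stubborn N-isomer, which may also fail in your LDA step.

Try 100 mg first, including the deprotection. If fluoride is sluggish, magnesium bromide in ether and nitromethane is worth testing.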